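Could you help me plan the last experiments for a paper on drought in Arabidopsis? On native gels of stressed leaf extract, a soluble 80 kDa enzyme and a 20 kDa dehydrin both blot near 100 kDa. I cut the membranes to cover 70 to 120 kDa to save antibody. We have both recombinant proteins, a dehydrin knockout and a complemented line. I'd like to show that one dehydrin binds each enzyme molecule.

Start by finding out where that pair actually runs. Dehydrins are largely disordered, so a true complex might sit above the strip you kept. Your signal could then be free enzyme overlapping a dehydrin oligomer, however well the masses add up.

1. Mix the recombinant proteins in the cold, confirm that they form a complex, and load it beside leaf extract. This standard matters more than any commercial marker.
2. Include each protein alone at several concentrations. Suspect self-oligomers if multiple native rungs reduce to a single band in SDS.
3. Probe uncut membranes with both antibodies. If the pair migrates well above 100 kDa, look for it there in the leaves.
4. Examine the knockout. Enzyme that stays at 100 kDa without dehydrin probably isn't the pair.
5. Check that co-immunoprecipitation follows the proposed band across your lines. Measure dehydrin in the complemented plants, because excess may promote oligomers.

Your enzyme is soluble, but a membrane partner would also require matched lipid and detergent. Findings elsewhere are mixed, so let these controls show whether your dehydrin behaves this way.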